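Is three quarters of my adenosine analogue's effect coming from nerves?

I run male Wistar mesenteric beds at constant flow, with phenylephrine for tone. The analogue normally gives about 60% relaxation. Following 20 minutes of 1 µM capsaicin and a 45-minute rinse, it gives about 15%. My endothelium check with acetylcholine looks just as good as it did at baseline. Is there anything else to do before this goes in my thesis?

Yes, you need to test nitric oxide (NO) specifically. The CGRP that capsaicin dumps from nerves can leave very little stimulated endothelial NO within the hour. Your check would miss that, since prostanoids substitute and hyperpolarization carries on. Some or all of your missing response could be endothelial.

Set up spare beds with timed vehicle partners. After 15 minutes in 10 µM indomethacin, leave it running, raise tone with 70 mM KCl swapped for equimolar sodium, and perfuse 100 nM acetylcholine for a minute. Compare baseline with your 45-minute point. You need the indomethacin, because potassium alone leaves the masking in place. If acetylcholine fades but two minutes of the NO donor SNAP (300 nM) still works, capsaicin has impaired the endothelium.

Back under phenylephrine, try your analogue in indomethacin with and without 100 µM nitro-L-arginine (45 minutes minimum). With both drugs and matched tone, any vehicle-minus-capsaicin difference supports nerves. No difference leaves either NO loss or a serial nerve–NO pathway possible. Also try the antagonist CGRP(8–37) at 300 nM without capsaicin.

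The evidence is from just one lab, so let these controls decide, and write "capsaicin-sensitive" for now.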